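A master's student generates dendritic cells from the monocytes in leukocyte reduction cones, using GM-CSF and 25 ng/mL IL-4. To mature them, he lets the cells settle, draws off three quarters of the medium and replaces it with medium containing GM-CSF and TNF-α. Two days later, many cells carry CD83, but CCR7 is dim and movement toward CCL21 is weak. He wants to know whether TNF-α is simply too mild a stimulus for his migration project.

**Question 1. How does this pattern of staining and migration arise?**

It can arise when IL-4 from differentiation lingers during TNF-α treatment and restrains CCR7. His exchange could leave up to about 6 ng/mL, and 1 ng/mL is already inhibitory. CD83 conceals the problem because cells can acquire it without CCR7 or CD25.

**Question 2. What should he do before choosing a stronger stimulus?**

He should remove the IL-4 thoroughly. That means collecting all the cells, pelleting them and washing two or three times with a full tube of cytokine-free RPMI. They should then spend 48 hours in new RPMI supplemented only with 10% serum, 1000 U/mL GM-CSF and 20 ng/mL TNF-α.

**Question 3. How can he tell whether this was the explanation?**

He should divide each donor's washed cells, return IL-4 to one portion, and compare CCR7, CD25 and chemotaxis, subtracting each portion's own movement toward medium. CCR7 may be two or three times higher without IL-4, although that figure has limited support and depends on the donor.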